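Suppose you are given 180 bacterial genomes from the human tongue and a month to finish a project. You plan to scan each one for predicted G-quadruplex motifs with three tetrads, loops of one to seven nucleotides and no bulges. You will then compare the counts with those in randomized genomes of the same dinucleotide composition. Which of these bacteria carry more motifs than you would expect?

Your answer depends on the scale at which you randomize. Among oral bacteria, roughly four in five genomes called enriched against genome-wide composition lose that call once composition is held fixed within each kilobase.

So build two nulls. Shuffle whole contigs, preserving dinucleotides, and then apply that shuffle within non-overlapping 1-kb windows. Start with 10–50 copies of each, scan them like the real genome, and average. Use a one-sided Poisson test against each mean, with Benjamini–Hochberg correction across genomes.

Why should scale matter? The likely reason is that motif probability climbs steeply with guanine content, so spreading out G-rich patches lowers the expected count. That account is only partly tested. The patches might be diffuse background, or they might be repeats and clusters of the motifs themselves. A local shuffle includes the motifs' own guanines and could absorb real signal, so a lost call doesn't demonstrate chance.

Whichever explanation holds, your job is the same. Run both nulls, report both results, and list recurring motif sequences wherever either shows an excess.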